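The blue stain that marks senescent cells depends on an enzyme in their lysosomes. Brief exposure to bafilomycin can almost erase the colour a week later, probably through lasting harm to that enzyme's activity, while other signs of senescence persist.

Calcein glows only after cellular esterases process it, and bright cells are assumed to be poor at pumping it out. Gut organoids from animals carrying microbes can glow more despite higher pump expression in the tissue, possibly because esterases increase too. In each case, the condition being studied seems to alter a step that produces the readout.

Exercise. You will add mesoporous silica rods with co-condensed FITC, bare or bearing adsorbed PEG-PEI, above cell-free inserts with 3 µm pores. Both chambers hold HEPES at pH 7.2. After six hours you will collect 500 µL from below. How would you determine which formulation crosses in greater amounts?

Solution. Fluorescence is convenient, but the variable under test sits beside the reporter and may change its efficiency. The coating can affect emission much as the drug or microbes may affect those enzymes. Direct readings would understate passage of coated rods, because PEG-PEI can dim such silica about 5- to 20-fold, contrary to what its positive charge suggests. Limited evidence puts rods near fivefold.

Unlike the cell assays, this one can keep its dye. Measure each formulation's brightness at equal silica concentration. Then prepare standards from each dosing suspension in HEPES, dissolve standards and samples overnight in 1 M NaOH, and read each sample against its own curve, exciting at 490 nm and collecting at 520 nm.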